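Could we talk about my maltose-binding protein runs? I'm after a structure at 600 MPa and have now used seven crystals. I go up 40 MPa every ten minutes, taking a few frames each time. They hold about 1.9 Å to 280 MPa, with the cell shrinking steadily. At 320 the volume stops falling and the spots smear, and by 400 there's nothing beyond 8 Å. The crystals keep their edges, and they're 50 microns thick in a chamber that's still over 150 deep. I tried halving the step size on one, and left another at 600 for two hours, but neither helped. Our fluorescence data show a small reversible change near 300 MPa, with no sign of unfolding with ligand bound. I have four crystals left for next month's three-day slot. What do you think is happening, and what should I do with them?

My best bet is that the protein changes conformation near 300 MPa, leaving a mixture of states that disorders the lattice. The fluorescence change coincides with the smearing, although a packing transition alone remains possible. Your clearance and intact edges rule out crushing, and unfolding looks unlikely. Try an overnight hold well below the transition, which neither smaller steps nor waiting at 600 tested. It can preserve diffraction, possibly because the lattice needs time to switch as a whole, but may not work for your protein, especially if the new conformation cannot fit the packing.

I would use the four crystals this way:

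1. On the first night, hold one near 200 MPa for 12 to 16 hours. Even if diffraction weakens, reread the ruby and climb to 600 at your usual rate. Collect once pressure and cell dimensions are stable.
2. Secure complete datasets near ambient pressure and at 280 MPa, keeping the dose low, then try 300. Go to 320 and return to 250. Sharp spots returning would indicate a reversible transition, and difference maps may show the motion beginning.
3. If the hold fails, cross-link one lightly, starting with about 30 minutes over a few microliters of 25% glutaraldehyde in a sealed well. Avoid Tris and ammonium salts, and check diffraction before pressurizing. If it survives 400, collect there and continue to 600, remembering that cross-links may suppress the change.
4. Keep the last to repeat whichever works, try a longer hold or different holding pressure, or complete the lower series.

Meanwhile, start new trays now, with saturating ligand, and screen for other crystal forms. Different packing is probably your best fallback, and spare crystals would let you tune the cross-linking beforehand. If you can tie up a cell, also try growing crystals above the transition, around 400 MPa, and keep them pressurized until collection. That may take longer than a month.

Before the trip, take a cell containing only medium and ruby to 600 at your working temperature, to exclude precipitation or freezing. If no crystal survives, structures up to 280 MPa plus high-pressure SAXS or fluorescence across the transition would still make a worthwhile result.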